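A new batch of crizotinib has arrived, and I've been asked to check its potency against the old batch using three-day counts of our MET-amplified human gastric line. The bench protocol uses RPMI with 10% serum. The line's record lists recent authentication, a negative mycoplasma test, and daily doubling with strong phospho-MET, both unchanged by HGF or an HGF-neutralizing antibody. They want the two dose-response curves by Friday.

My first thought is whether the controls will grow enough to reveal inhibition. Some MET-amplified cells still need HGF, and in ordinary medium they can sit almost still and seem indifferent to the drug. That would concern me with a fresh tumor digest, where I'd supply ligand from plating and test with and without it. The evidence is limited and differs among labs, so each line needs its own check.

This one has had that check. It doubles daily, and neither adding nor blocking HGF changes growth or receptor phosphorylation. It is ligand-independent. A supplement is unnecessary and might reduce its inhibitor sensitivity.

I'll follow the bench protocol as written. I'll seed replicate wells from one suspension, take a starting count, and run matching dilution series of both batches at constant DMSO. After three days I'll count again, confirm normal vehicle growth using log2(final count/starting count), and fit the curves. Then I can report whether the half-maximal concentrations agree within our usual assay variation.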